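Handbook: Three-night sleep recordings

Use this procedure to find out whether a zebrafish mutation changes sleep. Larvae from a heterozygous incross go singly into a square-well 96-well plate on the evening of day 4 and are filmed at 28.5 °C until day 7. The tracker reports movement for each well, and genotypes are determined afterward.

1. Fill wells to the rim with embryo medium, roughly 650 µL. Load spare larvae, using a pilot plate to estimate losses to bubbles.
2. Dry the rims and press optical qPCR film down around every well. Larvae show no evident harm despite the apparent oxygen risk. Open wells grow saltier through evaporation, and daily refills abruptly dilute them and disturb the fish.
3. List wells containing bubbles and exclude them, because bubbles can confuse tracking.
4. Set movement thresholds through the film, checking against video in light and darkness so that detection holds in both.
5. Maintain 28.5 °C, ideally with recirculating water. Do not unseal, feed or refill, since conditions must stay steady. Experiments needing access to wells require open plates and daily water replacement for all groups.
6. Finally, inspect the larvae and exclude new bubbles or leaks. Score inactivity lasting at least one minute as sleep.
7. Confirm that controls stay rhythmic and active through the last day. Fading calls for checking health, temperature and the seal.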